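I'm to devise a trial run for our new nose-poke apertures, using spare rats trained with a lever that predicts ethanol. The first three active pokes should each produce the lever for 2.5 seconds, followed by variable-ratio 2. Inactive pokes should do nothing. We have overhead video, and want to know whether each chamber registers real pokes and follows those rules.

These animals will be meeting unfamiliar devices, when choices may not yet reveal what they value. With ethanol cues, preference can arrive late and only in sign-trackers, which engage the lever, despite brief habituation. Exploration is an unproven cause, and labs differ, with food cues commonly working first time. To claim anything about reinforcement, I'd check the timing over about four daily tests.

But my question concerns the equipment. A poke tests the sensor and program whatever the rat's motive, so equal use of both holes serves perfectly well.

I'll run one session per chamber, collecting enough pokes to exercise both apertures and the schedule, then match the event log and lever timing against the video.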